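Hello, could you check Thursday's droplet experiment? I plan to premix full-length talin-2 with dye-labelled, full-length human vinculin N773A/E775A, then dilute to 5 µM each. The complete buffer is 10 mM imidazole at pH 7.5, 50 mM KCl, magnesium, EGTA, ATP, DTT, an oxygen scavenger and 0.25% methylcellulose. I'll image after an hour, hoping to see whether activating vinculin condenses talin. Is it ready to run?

Thanks for the detail. I paused at your use of one targeted change to abolish a behaviour, judged only by what appears at the end. When a system has two ways of maintaining that behaviour, removing one can look exactly like doing nothing. People who study annexin A2 on cultured cells run into this. Two proteases trim it to almost the same size, so inhibiting either leaves the fragment band, and a guilty enzyme looks innocent.

Your persistent band would be closed vinculin. Its head and tail meet at two separate contacts, and your mutations weaken just one. Nothing in the tube opens talin either, so you would see essentially no droplets and might wrongly report that vinculin activation doesn't cause condensation.

Keep the buffer, but change the construct before you run it. Add K944Q, R945Q and K1061Q to your existing N773A/E775A, so that both contacts are disrupted. Extra methylcellulose isn't the place to start, and the talin-binding D1 fragment won't work either. Count the salt carried over from your stocks, and titrate from 1 to 6 µM. Include wild type and the fivefold mutant with A50I, which blocks talin binding. Both controls should stay clear.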